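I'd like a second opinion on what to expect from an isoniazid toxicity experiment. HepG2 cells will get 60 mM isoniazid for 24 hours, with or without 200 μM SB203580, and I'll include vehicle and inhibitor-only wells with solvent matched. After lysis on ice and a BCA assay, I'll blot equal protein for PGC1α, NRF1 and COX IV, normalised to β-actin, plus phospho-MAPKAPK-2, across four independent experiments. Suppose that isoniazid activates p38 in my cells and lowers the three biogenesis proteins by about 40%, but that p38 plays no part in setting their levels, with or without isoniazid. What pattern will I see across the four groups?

With a selective inhibitor, the prediction would be simple. The three proteins would sit at 100% in vehicle and inhibitor-only wells, and at about 60% with isoniazid, whether or not p38 was blocked.

That prediction depends on the concentration. SB203580 inhibits cellular p38 at roughly 1–10 µM, and even there it can affect kinases such as RIPK2, GAK and CK1. At 200 µM, twenty times the top of that range, interference with Akt, JNK and Raf signalling is also expected, and precipitation is possible. Over 24 hours, this is likely to impair growth and alter protein synthesis and turnover. A shift of only about 20% in these proteins would be half the isoniazid effect, so the off-target action could easily change the interpretation. Phospho-MAPKAPK-2 confirms that p38 is blocked but says nothing about selectivity.

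Cells already stressed by 60 mM isoniazid may also tolerate the inhibitor worse than untreated cells do. The inhibitor-only wells cannot capture that interaction, and equal protein loading with β-actin normalisation can conceal considerable cell loss.

Phospho-MAPKAPK-2 should therefore be basal with vehicle, raised with isoniazid, and low in both inhibitor groups. The biogenesis proteins will be about 60% of control with isoniazid, but the inhibitor groups are unlikely to match their counterparts. The likeliest pattern is a fall with inhibitor alone and the lowest levels, with poorer survival, in the combination, although the size and direction for each protein need measuring. This could falsely suggest that p38 protects biogenesis. Titrate SB203580 to the lowest concentration that suppresses phospho-MAPKAPK-2, probably 5–10 µM, measure viability, and confirm with an unrelated inhibitor or p38α knockdown. The expected pattern is then roughly 100%, 100%, 60% and 60% for vehicle, inhibitor, isoniazid and the combination.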